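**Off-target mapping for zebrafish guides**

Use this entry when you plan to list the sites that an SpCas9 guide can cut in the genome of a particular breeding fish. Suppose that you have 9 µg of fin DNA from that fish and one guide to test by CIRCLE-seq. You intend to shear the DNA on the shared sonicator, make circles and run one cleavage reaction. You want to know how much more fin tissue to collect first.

1. **Postpone collection.** Circle yield depends on the fragmentation workflow. Sonication calls for 25 µg per 250 ng reaction, whereas KAPA HyperPlus enzymatic fragmentation needs as little as about 3.5 µg of mouse tail DNA. That gain is unproven for fin, so start with a pilot.
2. **Put 3.5 µg in EDTA-free buffer.** This is a precaution for the digestion.
3. **Fragment with the kit to an average of 300 bp.** A short time course identifies the right incubation.
4. **End-repair, A-tail and ligate the uracil-containing stem-loop adapter.** This caps the fragments.
5. **Apply lambda exonuclease and exonuclease I, then USER and T4 polynucleotide kinase.** These remove uncapped molecules and prepare the remaining ends for joining.
6. **Circularize at 5 ng/µL with T4 DNA ligase, add Plasmid-Safe DNase, and quantify the purified circles.** Leftover linear DNA would inflate the reading.
7. **Let recovery set the input.** With at least 250 ng, proceed to cleavage. With less, inspect fragment size and ligation, then divide 250 ng by the fraction recovered. Collect more fin only if that input exceeds your remaining stock.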